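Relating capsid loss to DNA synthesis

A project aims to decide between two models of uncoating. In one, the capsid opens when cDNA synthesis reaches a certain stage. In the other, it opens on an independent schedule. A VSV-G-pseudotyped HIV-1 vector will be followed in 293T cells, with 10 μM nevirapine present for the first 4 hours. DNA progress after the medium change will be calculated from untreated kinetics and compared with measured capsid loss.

The comparison depends on the DNA curve, and here that curve must be measured. Although nevirapine is a reversible inhibitor, synthesis remains suppressed after this treatment ends. A calculation that restarts it immediately overstates recovery, even when it allows for particle decay. Capsids that stay closed would then seem to be ignoring DNA synthesis, when the DNA had not yet been made. The persistence is so far unexplained, with drug carryover one serious candidate.

Establish the real course of recovery as follows.

1. Prepare untreated and continuously treated cultures, which show uninterrupted synthesis and a maintained block.
2. Pulse two further groups. Release one by exchanging the medium once and the other by washing several times.
3. Collect every group at release and 2 and 4 hours later, and assay late cDNA by qPCR.
4. Locate the start of accumulation in each released group. Onset is the deciding feature, since loss of viable particles may depress the eventual yield without delaying the restart.
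5. If both groups remain suppressed, repeat with a shorter exposure or a reduced concentration. Like extra washing, these are reasonable things to attempt, but their benefit has yet to be demonstrated. Verify that a reduced concentration still inhibits sufficiently, bearing in mind that the effect is dose-dependent and stronger on late products than on early ones.

Where the analysis needs a continuous curve and the calculated one overshoots the measurements, try adding a delay or a fraction of particles that never resumes. Both adjustments are tentative. Fit them on some pulse schedules and require them to predict another that played no part in the fit.

Treat release as a synchronized start if both removal procedures give prompt accumulation, and make washing mandatory if only the washed group does. If no condition passes, do not use time since release to choose between the uncoating models.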